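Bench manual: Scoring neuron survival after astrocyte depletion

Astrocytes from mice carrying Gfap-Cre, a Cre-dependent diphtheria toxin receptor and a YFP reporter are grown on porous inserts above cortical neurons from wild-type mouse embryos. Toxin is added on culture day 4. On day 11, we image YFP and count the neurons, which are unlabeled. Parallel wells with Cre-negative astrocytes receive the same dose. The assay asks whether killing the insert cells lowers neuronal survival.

1. Accept the neurons as outside the receptor-targeted population. Endpoint fluorescence misleads when cells carrying the conditional receptor recombine early and later lose their label, which makes imaging at dosing and daily death stains necessary. These neurons come from wild-type embryos and cannot express the transgene.

2. Verify depletion on the inserts, because labeling does not guarantee killing.

3. Count matched fields and report 100 × depleted-well count / control-well count for each independent preparation. Both conditions received toxin, so read a deficit as an indirect effect of the ablation.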